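What does a strict filter throw away? Today's reading on single-cell genomes gives one answer. Requiring all reads from a parental chromosome to agree on a deletion sounds rigorous, but misalignment disguises some reads as normal, and many true deletions are discarded on that account.

Nanopore methylation analysis gives another. Sites need enough confident calls to be reported, and many in promoters fall short, probably because they are persistently hard to read. The remainder may overstate methylation. Both filters treat imperfect-looking positives as negatives.

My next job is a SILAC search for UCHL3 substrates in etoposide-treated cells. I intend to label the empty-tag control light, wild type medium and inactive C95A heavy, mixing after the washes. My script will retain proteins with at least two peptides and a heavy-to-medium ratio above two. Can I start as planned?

That ratio is a pass-or-fail test ahead of any validation, so true cases without the expected signature will never get a hearing. Substrates that prefer active enzyme would be my discarded deletions, and the remainder would overstate how well trapping works.

Unlike those deletions, though, they needn't be near misses. Ku80, which UCHL3 deubiquitylates in vitro, binds the wild type and is undetectable with C95A, probably because the mutant is clogged with free ubiquitin. Its ratio should fall below one, so shaving my threshold is no use.

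I'll rewrite the script first. Medium over light, wild type against tag, becomes a search in its own right, alongside heavy over light. Anything enriched twofold at a 5% false discovery rate in either stays. Proteins repeatedly present with wild type but missing a heavy signal will remain candidate substrates, to be tested with recombinant enzyme.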